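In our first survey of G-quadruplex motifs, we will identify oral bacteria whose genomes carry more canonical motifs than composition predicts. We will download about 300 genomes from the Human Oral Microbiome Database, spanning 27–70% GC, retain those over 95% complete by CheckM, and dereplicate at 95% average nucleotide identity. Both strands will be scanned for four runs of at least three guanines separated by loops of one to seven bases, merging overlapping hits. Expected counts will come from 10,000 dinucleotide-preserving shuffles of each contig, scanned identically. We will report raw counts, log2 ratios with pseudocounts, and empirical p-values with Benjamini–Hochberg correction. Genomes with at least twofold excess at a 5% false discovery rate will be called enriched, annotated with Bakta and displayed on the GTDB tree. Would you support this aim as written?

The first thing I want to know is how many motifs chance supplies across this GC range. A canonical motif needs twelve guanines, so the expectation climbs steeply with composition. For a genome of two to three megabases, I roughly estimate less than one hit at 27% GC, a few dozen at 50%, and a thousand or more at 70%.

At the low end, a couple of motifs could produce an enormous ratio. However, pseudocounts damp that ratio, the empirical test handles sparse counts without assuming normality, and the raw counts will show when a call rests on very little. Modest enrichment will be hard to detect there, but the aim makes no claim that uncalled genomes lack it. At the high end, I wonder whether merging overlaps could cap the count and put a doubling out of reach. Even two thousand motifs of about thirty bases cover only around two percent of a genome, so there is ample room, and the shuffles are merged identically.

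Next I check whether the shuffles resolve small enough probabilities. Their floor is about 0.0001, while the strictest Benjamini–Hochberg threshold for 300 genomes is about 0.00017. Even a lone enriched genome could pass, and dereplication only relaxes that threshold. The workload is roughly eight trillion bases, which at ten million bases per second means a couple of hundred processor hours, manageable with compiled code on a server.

But is composition uniform along a contig, as the shuffle assumes? Real genomes have G-rich patches, and because the expectation climbs so steeply, these supply disproportionately many chance motifs. Shuffling whole contigs spreads their guanines out and lowers the expected count. That risks false enrichment, especially at low GC, where average sequence yields almost nothing.

I would support the aim with a local null. Cut each contig into non-overlapping 1-kb windows, a practical size well above motif length. Shuffle each window preserving dinucleotides, rejoin them in order, and scan both strands as before. Repeat 10,000 times and apply the twofold and 5% false discovery thresholds to these counts, reporting the whole-contig result only for comparison.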